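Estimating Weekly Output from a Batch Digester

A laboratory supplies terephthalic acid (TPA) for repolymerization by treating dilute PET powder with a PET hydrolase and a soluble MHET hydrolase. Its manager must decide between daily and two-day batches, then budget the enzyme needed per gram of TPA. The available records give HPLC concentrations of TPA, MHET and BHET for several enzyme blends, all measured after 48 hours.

Each schedule needs its own measured optimum. Carrying the best two-day blend into a daily schedule can mean paying for an enzyme that lowers conversion. Free MHET hydrolase may retard PET breakdown from the beginning, even at low loading, whereas its relief of product inhibition develops late. An intermediate optimum at 48 hours is thus compatible with a steady decline at 24.

At working solids and constant PET hydrolase, run five helper ratios from zero to equimolar, including 1:6 and 1:3, and sample twice daily. Obtain conversion by multiplying total moles of the three products by 192.2 g/mol and dividing by initial PET mass. Compare each blend with the helper-free batch of the same age.

TPA yield equals conversion times TPA's mole fraction, so better purity may or may not offset slower digestion. Weekly output is PET mass per batch × yield × 166.1/192.2 × batches per week. Divide weekly enzyme spending by that output for every blend and schedule.

Published experience is inconsistent, so validate the preferred combination in a new dose series before budgeting.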